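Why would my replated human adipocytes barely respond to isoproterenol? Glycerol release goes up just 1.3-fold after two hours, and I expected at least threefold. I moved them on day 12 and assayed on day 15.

My best bet is that basal lipolysis is still high after replating, which squeezes the fold change. Check the absolute glycerol values, ideally per DNA against undisturbed wells: high basal suggests stress, while low stimulated release suggests cell loss or assay conditions.

1. The cells may need longer to recover. Allow five to seven days, or replate around day 5 to 7, before they become fragile.
2. You may have lost the most mature adipocytes, which reattach poorly. They can float or pellet during spins, so check both fractions before discarding either. Compare droplet coverage before and after the move, and replate earlier if it falls.
3. The medium may interfere. Insulin suppresses lipolysis, while residual IBMX raises basal release. Remove both overnight and wash twice with warm buffer.
4. The isoproterenol may have oxidized. Make it fresh, protect it from light and use 1 µM.
5. Released fatty acids may be inhibiting lipolysis. Use Krebs-Ringer HEPES with 2% fatty acid-free BSA and 5 mM glucose.

Next time, run replated and undisturbed wells with vehicle, isoproterenol and 10 µM forskolin. If only forskolin works, suspect the isoproterenol or receptor signaling. If only undisturbed wells respond, replating is responsible, and you can fall back on differentiating directly in the assay plate. If everything is weak, check the buffer and that readings sit well above the blank, then try another donor or earlier passage.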